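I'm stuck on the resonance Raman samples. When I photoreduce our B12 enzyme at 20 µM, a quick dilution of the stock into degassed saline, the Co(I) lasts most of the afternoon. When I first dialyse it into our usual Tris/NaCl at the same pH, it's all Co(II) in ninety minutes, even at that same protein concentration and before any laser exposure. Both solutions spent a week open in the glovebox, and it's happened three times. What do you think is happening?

My best bet is the Tris, which can speed the decay of protein-bound Co(I) to Co(II) even without oxygen. The mechanism is unclear and it may not apply to every protein, so test yours. After a week in the box, dissolved oxygen in either solution is unlikely.

Your comparison changes both buffer and handling, so dilute the stock straight into Tris/NaCl, dialyse another portion into saline, and follow Co(I) at 390 nm alongside your usual pair.

- If both Tris samples decay quickly, exchange thoroughly into 50 mM sodium phosphate, 100 mM NaCl at the same pH. A fresh, Chelex-treated Tris batch will test for trace metal contamination.
- If both dialysed samples decay quickly, dialysis may remove something protective, such as DTT. Add back protein-free ultrafiltrate from the stock at the usual dilution. Rescue points to a lost component, which you can then include in the buffer.
- If that doesn't rescue them, suspect oxygen from the dialysis cassette or damage during the long incubation. Keep plastics in the box for several days beforehand, or use a quick, anaerobically equilibrated desalting column.

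Measure the pH after photoreduction too. Unbuffered saline can drift upwards, and Co(I) generally survives longer at higher pH. If it has drifted, match your buffer to that value.

Meanwhile, use the dilution method for Raman, freezing promptly after reduction if your setup allows. Saline also spares you the Tris bands. If you move to phosphate, record a buffer blank, since it has bands of its own.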